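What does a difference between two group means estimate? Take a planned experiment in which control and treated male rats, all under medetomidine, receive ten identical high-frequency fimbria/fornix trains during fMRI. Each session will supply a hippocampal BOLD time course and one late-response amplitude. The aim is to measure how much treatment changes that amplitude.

Ordinarily one subtracts the means, but that confuses response size with group composition. In this preparation, first responses are either brief or prolonged, and prolonged sessions have larger late amplitudes.

Let brief sessions average B and prolonged sessions B + D. A group with prolonged fraction p averages B + pD. If treatment adds T to both classes, then:

treated mean − control mean = T + D × (p_treated − p_control).

A difference can thus appear when T is zero. The procedure follows from the second term.

To obtain each p, overlay initial-baseline-normalized traces from the stimulated dorsal hippocampus, classify them blind by recovery before train two, and report counts per group.

To obtain D, compare classes in controls, using 100 × (signal / baseline − 1) with 12-second pre-train baselines, averaged over trains five to ten.

With one class only, or D clearly near zero, pool. Otherwise compare within a class, which removes the term algebraically. Real conclusions need not improve, since sessions are lost and treatment could determine which enter that class. Report the within-class and pooled differences together.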